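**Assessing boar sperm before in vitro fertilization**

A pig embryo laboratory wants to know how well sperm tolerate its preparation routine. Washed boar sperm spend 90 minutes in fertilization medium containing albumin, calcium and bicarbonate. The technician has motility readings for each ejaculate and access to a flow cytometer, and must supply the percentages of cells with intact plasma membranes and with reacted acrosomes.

A quick run of unfixed cells can exaggerate both death and total acrosome reaction. In capacitating medium, motile sperm adhere head to head, so gating on single cells preferentially keeps the dead. Viability may read 20–30 percentage points low.

Instead, label with a fixable viability dye, then fix in 2% paraformaldehyde. Only afterward disperse the clusters with 1% Triton X-100 followed by Accumax, and label acrosomes with FITC-PSA (bright means intact). Membrane integrity should roughly equal or exceed total motility. Because this approach comes from stallions, validate it in boars against motility and microscopy.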